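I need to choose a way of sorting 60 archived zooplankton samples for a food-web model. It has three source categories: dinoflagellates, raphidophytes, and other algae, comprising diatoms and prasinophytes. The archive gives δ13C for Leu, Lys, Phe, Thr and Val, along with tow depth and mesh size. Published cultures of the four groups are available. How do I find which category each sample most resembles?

I have fewer variables than the references offer, which can make two classes indistinguishable if their difference lay in the missing one. Indeed, these diatoms and prasinophytes overlap without isoleucine, though they tolerate losing Lys. That would spoil a comparison of diatom-like reef feeding with prasinophyte-like offshore feeding.

For the overlap to hurt me, though, those two labels would have to lead to different answers. Both go into "other algae", so swapping them changes nothing.

I'll use the shared five amino acids, centre cultures and consumers over that panel, and fit a discriminant analysis to the three categories. After the usual cross-validation and check of distances from the clusters, I'll report each sample's closest category, with no need to remeasure the archive.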